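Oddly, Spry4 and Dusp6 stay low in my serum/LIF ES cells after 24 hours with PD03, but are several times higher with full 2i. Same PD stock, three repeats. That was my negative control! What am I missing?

My best bet is that CHIR is letting ERK activity return, so your 2i isn't a true negative control. I'd consider these explanations in order:

1. Some ERK activity returns in 2i. With CHIR present, phospho-ERK can come back from about eight hours after feeding despite 1 µM PD03, while PD03 alone keeps it suppressed. This isn't seen everywhere, so check it in your cells. Phospho-ERK and Egr1 would be low at 4 hours and up by 24, and fresh or extra PD03 should bring everything down.

2. CHIR raises the transcripts independently of ERK. Spry4 and Dusp6 are good ERK readouts, but Wnt/β-catenin signalling can also feed into their expression. In that case, phospho-ERK and Egr1 will be equally low in PD03 and 2i, and you just need a different control or readout.

3. The medium differs. If your 2i is in N2B27 or comes from an older premixed bottle, you are also changing the base or the age of the PD03. Add both inhibitors fresh to the same medium.

To separate these, run DMSO, 1 µM PD03, 3 µM CHIR and both together in one batch of serum/LIF at matched density. Collect RNA and protein at 4 and 24 hours, and give an additional 2i well another 1 µM PD03 for the last four hours. Blot for phospho-ERK and total ERK, and add Egr1 and Axin2 to the qPCR, the latter to confirm the Wnt response. Use two reference genes and check their raw Cts, since a severalfold change near the detection floor may be tiny relative to DMSO.

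Use PD03 alone in serum/LIF as your negative control. If you need CHIR, keep it constant across all your comparisons and find a PD03 dose that holds phospho-ERK down for the full 24 hours.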